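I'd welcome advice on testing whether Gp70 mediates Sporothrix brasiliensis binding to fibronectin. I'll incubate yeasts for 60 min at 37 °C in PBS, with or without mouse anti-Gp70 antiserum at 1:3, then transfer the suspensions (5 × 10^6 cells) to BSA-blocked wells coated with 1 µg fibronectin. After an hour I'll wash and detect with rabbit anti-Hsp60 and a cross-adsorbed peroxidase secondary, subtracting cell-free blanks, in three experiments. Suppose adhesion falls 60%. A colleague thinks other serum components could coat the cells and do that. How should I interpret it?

At 1:3, the yeasts sit in roughly a third serum, while the comparison cells see only PBS, and that serum goes into the wells with them. Serum contains soluble fibronectin, roughly a few hundred micrograms per millilitre, so 100 µL of suspension would carry several micrograms or more against at most 1 µg on the plate. That can occupy the yeast's fibronectin-binding sites whichever adhesin provides them. Albumin and unrelated immunoglobulins, present at milligrams per millilitre, can also coat the cells. These effects could plausibly account for a 60% fall, and neither cell-free blanks nor a cross-adsorbed secondary corrects for them.

Run preimmune or nonimmune mouse serum at the same dilution, titrate both sera, and wash the yeasts before plating. Better still, compare purified anti-Gp70 IgG or Fab with a matched control, which removes the soluble fibronectin. Only inhibition beyond that control counts towards Gp70.

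Your colleague's concern is justified. The result would show that this serum reduces the adhesion signal, but you could not yet attribute that to blocking Gp70.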